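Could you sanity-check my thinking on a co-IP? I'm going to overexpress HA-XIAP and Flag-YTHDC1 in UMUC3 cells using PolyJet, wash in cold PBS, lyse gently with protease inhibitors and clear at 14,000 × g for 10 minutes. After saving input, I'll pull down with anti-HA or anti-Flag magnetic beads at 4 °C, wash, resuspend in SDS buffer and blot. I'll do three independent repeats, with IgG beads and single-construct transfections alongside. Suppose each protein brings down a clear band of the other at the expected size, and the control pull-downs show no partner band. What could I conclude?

The beads and antibodies could supply a misleading band. Heating in SDS releases antibody heavy chain at about 50 to 55 kDa, close to HA-XIAP, and charged YTHDC1 could stick to the beads or be recognised by the wrong antibody. However, single-construct lysates on the same beads would show these effects too. Clean controls, with comparable expression in the inputs, dispose of them.

The other handling steps could affect what holds the proteins together. PolyJet is cationic, but little should remain after culture and washing, and cold PBS and protease inhibitors are unlikely to create a complex. Gentle lysis may leave some nuclear YTHDC1 in the pellet, which would weaken the signal. It also preserves RNA and mixes nuclear YTHDC1 with largely cytoplasmic XIAP, while the spin leaves small complexes in solution. Bridging or association after lysis is therefore possible, although neither makes the co-precipitation unreal. Nuclease treatment would test for a nucleic acid bridge.

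The tags and expression level are the remaining concern. HA and Flag are short peptides with no appreciable affinity for each other, so they are unlikely to generate clear reciprocal bands. Overexpression can populate a weak interaction that is rare at natural levels. That limits how far the finding extends, but abundance alone does not usually make two proteins stay together through washing while control beads remain clean.

The result would support the conclusion that HA-XIAP and Flag-YTHDC1 specifically associate, directly or within a complex, in lysates of co-expressing UMUC3 cells. The design is sound for that claim. An endogenous co-IP would extend it to natural levels, proximity ligation would support association inside cells, and purified proteins would test direct binding. Whether XIAP ubiquitinates or destabilises YTHDC1 would need separate experiments.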